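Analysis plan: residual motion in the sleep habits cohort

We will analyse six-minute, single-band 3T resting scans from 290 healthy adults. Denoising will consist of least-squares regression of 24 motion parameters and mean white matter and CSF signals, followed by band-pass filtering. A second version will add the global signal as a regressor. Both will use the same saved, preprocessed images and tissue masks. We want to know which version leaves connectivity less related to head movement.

Each version will be run once. Cohort motion metrics change between reruns of identical data when a pipeline includes ICA-AROMA, whose decomposition depends on a random start, and following it with DiCER widens that spread. Our denoising contains neither step. Least-squares regression and a fixed filter return the same time series whenever they receive the same inputs, and that remains true with the global signal among the regressors.

We will apply one exclusion list to both versions and estimate connectivity with the same atlas. For every edge, we will correlate connectivity with mean framewise displacement across participants, giving its QC-FC value. We will summarise these values by their mean and their distribution around zero. Distance dependence will be the Spearman correlation between each edge's QC-FC and the distance separating its two regions.

The report will set these summaries side by side, and we will choose between the versions on the size and distance dependence of QC-FC from that single run of each.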